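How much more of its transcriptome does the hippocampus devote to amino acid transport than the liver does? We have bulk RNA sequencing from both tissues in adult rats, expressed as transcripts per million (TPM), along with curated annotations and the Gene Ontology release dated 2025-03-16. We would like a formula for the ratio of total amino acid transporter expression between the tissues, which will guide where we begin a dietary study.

The usual calculation sums TPM over all genes under GO:0015171, but it trusts every is_a link, and links can be wrong even when annotations are right. This release places glutamate-gated ion channels (GO:0004970) beneath that term, although their cargo is inorganic ions.

Each gene inherits its term's ancestors, so a tissue's sum contains true transporter expression T plus channel expression C. With h for hippocampus and l for liver:

Observed ratio = (Th + Ch)/(Tl + Cl) = (Th/Tl) × (1 + Ch/Th)/(1 + Cl/Tl).

The error cancels only if C/T is equal in both tissues. Ionotropic glutamate receptors are abundant in hippocampus and scarce in liver, so expect an inflated ratio. More replicates cannot remove this bias.

To recover Th/Tl, eliminate C when defining the gene set. Read each contributing term and ask whether an amino acid crosses the membrane. Exclude the GO:0004970 branch and any other misplaced branch. Collect genes directly annotated to a remaining term, count each once, sum their TPM per tissue, and divide. The size of the bias depends on your samples, so compute the ratio both ways to see it.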